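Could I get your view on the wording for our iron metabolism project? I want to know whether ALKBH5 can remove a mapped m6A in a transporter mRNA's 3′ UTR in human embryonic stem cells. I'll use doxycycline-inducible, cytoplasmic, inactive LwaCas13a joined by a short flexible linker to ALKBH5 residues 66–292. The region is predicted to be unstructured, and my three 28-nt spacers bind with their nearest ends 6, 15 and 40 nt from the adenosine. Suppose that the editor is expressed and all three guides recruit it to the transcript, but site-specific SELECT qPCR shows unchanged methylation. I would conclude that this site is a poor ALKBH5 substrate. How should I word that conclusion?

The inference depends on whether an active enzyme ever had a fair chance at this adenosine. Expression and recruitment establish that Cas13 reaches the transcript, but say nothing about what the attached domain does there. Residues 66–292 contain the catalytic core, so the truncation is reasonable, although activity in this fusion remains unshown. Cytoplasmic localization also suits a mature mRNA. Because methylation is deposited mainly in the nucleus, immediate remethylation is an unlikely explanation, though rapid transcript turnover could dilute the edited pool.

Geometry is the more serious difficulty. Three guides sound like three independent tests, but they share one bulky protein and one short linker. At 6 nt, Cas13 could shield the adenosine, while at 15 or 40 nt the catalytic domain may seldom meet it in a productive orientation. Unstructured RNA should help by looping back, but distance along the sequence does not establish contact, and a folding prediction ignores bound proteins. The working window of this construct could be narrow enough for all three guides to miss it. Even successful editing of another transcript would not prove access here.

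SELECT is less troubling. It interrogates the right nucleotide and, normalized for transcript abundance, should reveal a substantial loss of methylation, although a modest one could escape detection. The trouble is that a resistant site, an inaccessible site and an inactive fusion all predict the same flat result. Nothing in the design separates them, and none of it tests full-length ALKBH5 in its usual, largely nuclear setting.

For the methyl group to come off, the adenosine must enter the catalytic pocket while Cas13 holds that domain on its short tether. Which placement allows this? Your series samples three distances but omits one whole class, spacers that cover the base. Omitting them assumes that pairing with the guide would hide it, a natural expectation for an enzyme that prefers single-stranded RNA.

Nothing in that chemistry warns of the exception, which had to be found by trying guides. With this construct, overlapping spacers tend to give partial demethylation despite the apparent shielding, and those a few nucleotides off can give none. Why remains unknown, and the boundary has been mapped only sparsely. Running overlapping spacers beside your 6-nt guide is a small test of whether placement explains the flat result.

I would make no claim about substrate quality. For now, write: “No demethylation was detected with guides flanking the site; these may fall outside the editor's narrow window.” Retest by SELECT with two or three 28-nt spacers that contain the adenosine's position, including a catalytically inactive fusion to control for guide binding alone.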